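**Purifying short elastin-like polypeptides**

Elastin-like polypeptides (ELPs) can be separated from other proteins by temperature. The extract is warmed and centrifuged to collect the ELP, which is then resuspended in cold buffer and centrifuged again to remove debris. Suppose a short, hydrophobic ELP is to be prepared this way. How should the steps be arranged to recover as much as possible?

Keep the cold-spin pellet until a gel shows where the product is. Cycling assumes that cooling redissolves the ELP, yet at least one tagged, 20-repeat leucine ELP remains aggregated in PBS after heating and brief cooling to 5 °C. Much longer versions redissolve. Because results vary among laboratories, compare your own pellet and supernatant with an unheated aliquot.

For that short ELP above roughly 0.4 mg/mL, a serviceable approach is to minimize time above the transition temperature, including room-temperature handling, and bath sonicate on ice before spinning cold. Scale up once the product appears in the supernatant.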